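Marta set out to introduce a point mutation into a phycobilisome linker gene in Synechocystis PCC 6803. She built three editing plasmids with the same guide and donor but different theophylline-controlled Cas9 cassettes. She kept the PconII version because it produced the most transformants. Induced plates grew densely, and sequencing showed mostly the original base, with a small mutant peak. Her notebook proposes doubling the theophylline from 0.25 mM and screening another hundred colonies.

Choosing the plasmid that transforms best is customary, but it tests only whether uninduced Cas9 is tolerable. A cassette that barely works passes that test easily. With around twenty chromosomes to convert, dense growth and mixed traces point to insufficient cutting. Extra theophylline is an unreliable remedy and can cost survival without improving editing.

Marta should rebuild with Ptrc, keeping its 5′ UTR and constant region, upstream of riboswitch B and untagged Cas9. The promoter provides the output, while the switch holds down leak. Riboswitch C would be a poor substitute because it is weak without being tight.

She should then compare the new plasmid with a control lacking Cas9 expression, looking for abundant transformants, heavy killing at 0.25 mM theophylline and survivors without the original base. Multiplying the surviving fraction by the edited fraction gives a fair score for each design. Evidence against PconII is thin, so running her old plasmid alongside is worthwhile. If killing stays slight, she should check for escape mutations and reconsider the guide.

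The rebuild should also carry PnrsB driving LVA-tagged MazF, allowing her to cure it on nickel.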